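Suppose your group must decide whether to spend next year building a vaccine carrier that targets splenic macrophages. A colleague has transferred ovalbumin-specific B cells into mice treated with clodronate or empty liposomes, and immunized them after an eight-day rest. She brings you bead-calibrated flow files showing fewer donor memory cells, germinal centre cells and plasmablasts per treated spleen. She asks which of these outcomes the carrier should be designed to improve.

Before choosing, divide each donor subset by total B cells in the same spleen. Clodronate can leave that entire pool depleted well past eight days, so her counts could send you after defects that are simply general loss. Report pool size separately, and pursue outcomes that stay low after division and also fall as a share of donor cells. Now, labs disagree about this effect, so check her totals and some unimmunized recipients. If resting donor numbers hold steady while host cells disappear, base your decision on counts.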